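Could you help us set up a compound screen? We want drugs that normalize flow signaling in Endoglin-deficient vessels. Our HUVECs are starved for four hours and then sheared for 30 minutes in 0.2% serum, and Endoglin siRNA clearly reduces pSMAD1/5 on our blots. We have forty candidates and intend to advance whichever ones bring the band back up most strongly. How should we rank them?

First establish which way the signal needs to move, because your screen could reward drugs that worsen the defect. Serum provides BMP9/10. At 0.2%, it supplies roughly 1–30 pg/mL BMP9, whereas ALK1 responds half-maximally near 50 pg/mL. Endoglin's help in capturing ligand matters under that shortage. In 20% serum, expect knockdown to make no detectable difference at 30 minutes and to increase pSMAD1/5 at 24 hours.

1. Grow both siRNA groups to confluence in M199 with 20% fetal calf serum, endothelial growth supplement and heparin. Keep all main samples, including static ones, in this medium without starvation. This is the most important change.
2. Check your serum lot by testing whether extra BMP9 still lifts the signal.
3. Run 1 and 30 dyn/cm². Approach long high-shear runs through 2.5 dyn/cm² for an hour, followed by 5, 10 and 20 for 30 minutes apiece.
4. Harvest separate slides at 30 minutes and 24 hours, comparing each knockdown with its matched control. Support the blots with ID3 and EDN1 transcripts.
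5. Confirm adaptation. After a day, high-shear controls should be aligned, with higher KLF2 and lower pSMAD1/5 than low-shear controls.
6. Include long runs in medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc. Trapping BMP9/10 should eliminate the excess.
7. Repeat your starved assay alongside, with and without added BMP9, since serum changes many things besides this ligand.

If the late excess appears, screen at 24 hours in 20% serum. Rank compounds by how closely they return knockdown cells to the level in vehicle-treated control cells at the same shear, while leaving the monolayer healthy. A useful hit would then lower the band.

The reversal has only modest support from cultured HUVECs and is unconfirmed in vessels, so reproduce it before spending your compounds.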